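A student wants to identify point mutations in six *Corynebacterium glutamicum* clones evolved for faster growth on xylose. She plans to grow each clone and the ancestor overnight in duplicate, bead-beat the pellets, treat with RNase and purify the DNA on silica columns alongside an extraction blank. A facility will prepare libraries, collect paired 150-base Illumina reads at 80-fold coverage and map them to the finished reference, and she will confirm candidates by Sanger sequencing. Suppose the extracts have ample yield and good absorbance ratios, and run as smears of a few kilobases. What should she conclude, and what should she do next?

A smear of a few kilobases is the expected result of bead-beating. The force needed to break the tough envelope of *Corynebacterium glutamicum* also shears its chromosome. That would matter for long-read sequencing, but paired 150-base reads come from inserts of a few hundred bases, so these fragments are still comfortably longer than the libraries require.

Nuclease degradation can also produce a smear, and one gel cannot strictly exclude it. However, serious degradation would tend to run down toward very small fragments and vary between preparations, whereas a similar size range across clones, ancestor and duplicates fits a shared mechanical cause. Residual RNA could inflate absorbance readings, but it is unlikely to account for kilobase material after RNase treatment and column purification, and a facility's routine fluorometric measurement would reveal any shortfall in DNA. A clean extraction blank would argue against DNA introduced by the reagents.

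Nor is shearing likely to imitate a mutation. Breaks fall at largely random positions, and occasional damaged bases should appear in scattered reads, while a true mutation in a clone should appear in nearly all reads at 80-fold coverage. Differences from the reference that predate the evolution experiment will show up in the ancestor, and Sanger sequencing provides an independent check on the candidates. Short reads may miss changes within repeats or some rearrangements, but gentler extraction would not remove that limitation, and the stated aim is point mutations.

She can conclude with good confidence that the extracts are suitable. She should submit them as planned, compare each clone with the ancestor and confirm the candidates, with no re-extraction or additional testing.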